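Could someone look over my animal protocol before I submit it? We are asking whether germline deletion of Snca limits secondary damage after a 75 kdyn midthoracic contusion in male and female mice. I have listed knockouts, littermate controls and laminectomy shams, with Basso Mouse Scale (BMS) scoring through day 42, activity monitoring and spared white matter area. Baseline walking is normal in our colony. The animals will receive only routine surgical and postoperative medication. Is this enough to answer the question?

Add a session on days 7 and 14 in which you score both genotypes, inject the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally, and score again 15 minutes later with the same blinded raters.

Without it, you could mistake weak drive for damage. Injured knockouts can end up around two BMS points worse despite keeping more axons, probably because injury unmasks a compensated dopamine weakness. Your shams and activity readings could look entirely normal. The agonist helps because it bypasses dopamine release.

Randomize mice to drug or vehicle, take each animal's second score minus its first, and test the genotype-by-treatment interaction. Log plantar stepping (BMS of at least 4), plus 10 minutes of movement time with and without drug. A short-lived gain restricted to knockouts, with no rise in activity, suggests that their stepping circuits survive. The supporting evidence is sparse, so check whether similarly impaired controls respond too.

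Use only drug-free scores for your curve. Also count axons and neurons, by sex, out to about 600 µm from the epicentre, because white matter area can miss differences.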